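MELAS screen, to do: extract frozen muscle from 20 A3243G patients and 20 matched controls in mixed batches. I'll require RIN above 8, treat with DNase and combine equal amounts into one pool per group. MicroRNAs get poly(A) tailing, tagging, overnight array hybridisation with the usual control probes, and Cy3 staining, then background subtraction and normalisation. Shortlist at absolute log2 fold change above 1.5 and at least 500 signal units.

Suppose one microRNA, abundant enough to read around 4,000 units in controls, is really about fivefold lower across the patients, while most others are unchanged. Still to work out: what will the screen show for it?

Each spot reports Cy3 attached to tagged RNA that has hybridised to its probe. With equal contributions, a pool approximates its group's mean abundance, so a fivefold reduction takes 4,000 units to about 800. Without a real difference, both pools would read near 4,000.

Technical variation between the two measurements could distort that ratio. However, overall differences in tailing or staining are removed by normalisation, which is well supported when most microRNAs are unchanged. Sequence-specific labelling bias applies to the same molecule in both pools and largely cancels. The cutoff is about 2.8-fold, so the patient signal would have to exceed roughly 1,400 to be missed. That requires an error of nearly 1.8-fold, unlikely for an abundant target in intact RNA extracted in mixed batches.

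A related microRNA could also bind the probe and hide the decrease. An unchanged cross-reacting signal would need to supply roughly 770 of the 4,000 control units to push the result below the cutoff. That is possible within a closely related, abundant family, but nothing given suggests it. Ordinary residual background should compress the ratio only slightly.

The screen should therefore show about 800 units in patients against 4,000 in controls, a log2 fold change near −2.3. Both signals exceed 500, and the microRNA will be shortlisted as decreased. RT-qPCR on the individual RNAs can then show how consistently the patients share the reduction, which the pools cannot reveal.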